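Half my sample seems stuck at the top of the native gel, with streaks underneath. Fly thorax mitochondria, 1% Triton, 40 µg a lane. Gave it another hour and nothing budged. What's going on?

Most likely you're loading aggregates or poorly solubilised material, which extra running won't shift. Thorax preps carry plenty of myofibrils and cuticle. After 15 minutes in Triton on ice, spin at 20,000 g for 30 minutes at 4°C and load only the supernatant.

Next, check the detergent ratio. Your 40 µg needs about 12 µl of 1% Triton to reach 3 g/g. Keep salt at or below 50 mM and, for blue native, add G-250 after spinning, at a quarter of the detergent mass.

Compare your current prep with cleared samples at 2, 4 and 6 g/g. If all three improve, it was debris, while improvement with dose points to insufficient detergent. If none do, make fresh mitochondria with an extra 500 g spin and try DDM, or digitonin for supercomplexes.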